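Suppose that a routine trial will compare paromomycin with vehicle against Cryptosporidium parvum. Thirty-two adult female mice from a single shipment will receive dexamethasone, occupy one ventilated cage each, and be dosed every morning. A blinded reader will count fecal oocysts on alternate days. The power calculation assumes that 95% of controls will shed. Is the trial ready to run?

Differences in gut microbiota between lots are a familiar worry, but these animals all arrive together. Less obvious is that their independence has been secured by altering their daily life. Such a choice may move the baseline of an experiment, and applying it equally to both arms does not help if it leaves little response in either.

The baseline here is shedding by vehicle-treated mice, and living alone reduces it. The mechanism is unknown and the size only roughly established, but about nine of the sixteen controls should be expected to shed, where the calculation assumes fifteen. Output may also fall severalfold to some fiftyfold. With so little to suppress, an active drug could be declared ineffective.

The plan therefore needs revision, because isolating mice can cost more power than their independence supplies. House them in fours throughout and randomize whole cages, four to each arm. Mark each mouse and separate it only for sampling, for about ten minutes in a clean beaker. Multiply the sample size required for independent animals by 1 + 3ρ, where ρ is the within-cage correlation, trying several plausible values and adding cages if necessary. Analyze by cage, and confirm that controls shed as planned before judging the drug.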